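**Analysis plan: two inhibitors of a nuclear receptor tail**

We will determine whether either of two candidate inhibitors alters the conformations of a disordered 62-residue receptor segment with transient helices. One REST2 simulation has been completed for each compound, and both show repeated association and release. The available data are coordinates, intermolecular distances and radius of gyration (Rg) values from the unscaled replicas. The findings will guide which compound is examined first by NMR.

A quick bound-minus-unbound calculation could credit both inhibitors with compaction that neither causes. Unbound frames can exceed the ligand-free Rg by approximately 1 Å in apparently converged runs. This offset is documented only narrowly, so we will estimate it directly.

**Reference.** Before assigning any effect, we will add an apo simulation with identical force field, box and ladder and similar sampling time.

**Size.** Binding will mean any intermolecular heavy-atom distance below 6 Å. The primary measure will be Rg(bound) − Rg(apo), with blocking errors propagated in quadrature. All-frame and unbound means will also be compared with apo. An unbound offset comparable to the bound–unbound gap will disqualify that gap as evidence and prompt independent repeats.

**Helicity.** Whatever the size result, we will map −RT ln P(Rg, Sα), where Sα smoothly counts helical six-residue windows, because compact helices can accumulate at constant mean Rg. We will compare bound and apo occupancy of the compact basin at Sα values beyond the main apo minimum, varying both thresholds. Shifts will be treated as predictions for NMR to test.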